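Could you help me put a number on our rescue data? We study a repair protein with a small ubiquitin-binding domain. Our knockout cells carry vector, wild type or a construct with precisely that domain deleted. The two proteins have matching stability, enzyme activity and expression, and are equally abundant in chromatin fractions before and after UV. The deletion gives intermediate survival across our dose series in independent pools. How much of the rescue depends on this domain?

You can use the ordinary three-way comparison. It becomes misleading when a point-mutated domain stays in the protein and does additional harm, as can happen with Polη zinc-finger mutants that accumulate poorly on chromatin. Your construct has no altered domain left in it, retains its core activity and reaches chromatin normally, so you can analyze the pools you have.

1. Normalize each pool's survival to its own unirradiated control.

2. Fit each curve and read off the UV dose that leaves 37% survival, staying within the doses you tested.

3. Enter those doses into (wild type − deletion)/(wild type − vector). Zero means that the deletion rescues fully, and one means that it does no better than vector.

4. Calculate this fraction separately for each independent set of pools, and give the mean with a confidence interval. Replicate wells do not count as independent experiments.

Report the answer as the fraction of UV rescue lost when the domain is removed in these cells, and show your existing blots beside the curves.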